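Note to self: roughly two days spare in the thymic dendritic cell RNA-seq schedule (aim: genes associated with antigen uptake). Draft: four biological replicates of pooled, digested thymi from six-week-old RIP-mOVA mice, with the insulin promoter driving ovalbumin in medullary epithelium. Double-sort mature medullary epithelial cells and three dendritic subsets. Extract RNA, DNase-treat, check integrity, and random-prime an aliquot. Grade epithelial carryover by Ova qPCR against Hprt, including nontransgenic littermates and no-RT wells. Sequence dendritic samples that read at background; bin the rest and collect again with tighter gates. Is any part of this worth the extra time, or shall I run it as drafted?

The draft treats Ova RNA in a dendritic sample as a measure of stray epithelial cells. But thymic dendritic cells acquire material from medullary epithelium, and engulfed fragments or vesicles can contain RNA. How much survives is uncertain, yet a correctly sorted sample could read positive because of the very uptake being studied. Binning it and tightening the gates until the signal disappears risks selecting against the most active cells, perhaps more heavily in one subset than another.

The controls do not resolve that. DNase and no-RT wells deal with transgene DNA, littermates establish nonspecific background, and Hprt accounts for input, but none shows whether a real transcript came from inside a dendritic cell or from an epithelial cell beside it. A negative is weak reassurance too. Insulin-promoter expression is likely to be confined to a small minority of medullary cells, so modest contamination could leave Ova at background while contributing plenty of other epithelial transcripts. The rule could thus reject good samples and pass contaminated ones.

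Switching to a keratin transcript would improve sensitivity, but it could be engulfed just as Ova could. Separating uptake from carryover requires looking at cells before lysis. Elsewhere there is little to gain, since four independent pools are reasonable for comparing subsets, and double sorting should already remove most free epithelium, leaving attached cells as the main concern.

Drop Ova as the pass criterion and spend the spare time on a pilot sort, imaging each dendritic fraction with nuclear, CD45 and epithelial stains. If intact epithelial cells or conjugates appear, tighten the singlet and exclusion gates before the real collection. If the fractions are single dendritic cells, with or without internal fragments, keep the gates and sequence every sample with sound RNA. In the analysis, use the sorted epithelium as a reference to flag strongly epithelial transcripts as possible cargo or carryover before calling any of them uptake genes.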